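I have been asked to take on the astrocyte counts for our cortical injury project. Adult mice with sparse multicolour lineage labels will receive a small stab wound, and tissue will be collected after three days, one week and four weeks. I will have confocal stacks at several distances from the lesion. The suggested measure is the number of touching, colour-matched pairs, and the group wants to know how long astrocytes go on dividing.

What would a pair at four weeks actually tell me? A shared rare colour suggests common ancestry, but supplies no date. In healthy developing mouse cortex, about a fifth of embryonically labelled protoplasmic astrocytes remain in such doublets between postnatal days 4 and 21 while proliferation declines. I can't assume that carries over to injured adults, but if it does, I would make the response look too long.

So I need a check. I'll give EdU repeatedly across the final 48 hours, because one pulse would miss divisions, and confirm uptake in each mouse's gut. At every time point, depth and lesion distance, I'll score EdU in doublets and in single astrocytes. My doublet cutoff will be the mean nuclear size, which I'll state.

This only tests whether pairs follow proliferation. It won't reveal why any linger.

If most doublets are positive, far more often than singles, and their frequency follows overall labelling, I'll accept them as a rough proxy in those conditions. Failing that, I'll time the response with EdU and record doublets only as arrangement.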